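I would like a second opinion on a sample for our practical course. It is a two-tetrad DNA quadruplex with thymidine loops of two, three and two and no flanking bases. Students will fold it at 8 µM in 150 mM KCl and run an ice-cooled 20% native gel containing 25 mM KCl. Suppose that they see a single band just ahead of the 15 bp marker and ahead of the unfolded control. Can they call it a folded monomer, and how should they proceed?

Yes, they can. Counting strands on this gel becomes a problem when a band runs level with unfolded DNA or slightly behind it, at roughly 15 to 20 bp. That region holds both multimers and certain DNAs that are monomeric in dilute solution, which have a central loop of two thymidines between longer outer loops. Your loops of two, three and two give a clockwise chair, which is known to outrun its unfolded strand, and the band you describe is just where that monomer belongs.

Have the students follow the ordinary procedure.

1. Fold the DNA at 8 µM in 150 mM KCl. Keep both concentrations the same across the class, since both affect the balance between monomers and multimers.
2. Prepare an unfolded control of the same length, so that the comparison reflects folding.
3. Cast the 20% native gel with 25 mM KCl, and include the same potassium concentration in the running buffer.
4. Load the sample, control and duplex ladder in neighboring lanes, using a loading solution without denaturant. Do not heat the folded sample before loading.
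5. Keep the tank cooled with ice, and run until the 10, 15 and 20 bp markers are clearly separated.
6. Visualize the DNA and record the sample's position against both the ladder and the control. The ladder supplies landmarks, so students should not convert its base pair values into a mass for the quadruplex.
7. Confirm that the sample gives one band ahead of the control, and write the folding and running conditions beside the image.

This result needs no NMR time or additional melting experiments. The familiar reasoning, that a compactly folded single strand travels faster than its unfolded counterpart, holds for this sample. Have the students report a folded monomer at 8 µM DNA in 150 mM KCl.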